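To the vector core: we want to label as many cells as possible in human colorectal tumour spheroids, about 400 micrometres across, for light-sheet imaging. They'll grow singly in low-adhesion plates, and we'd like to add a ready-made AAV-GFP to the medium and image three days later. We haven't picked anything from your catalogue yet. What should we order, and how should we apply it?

The open choice here is the delivery vehicle, which people usually settle by familiarity. A favourite from other systems can be poor at entering a new cell type, and in a thick sample that failure is easily mistaken for a physical barrier.

Our familiar items are AAV2 and AAV9. If either suited your line badly, you would see dim spheroids and might shrink them needlessly. In human kidney organoids those two give weak or undetectable signal, while AAV6 gives fluorescence nearly throughout. The gap persists in flat renal cultures, so access alone can't explain it. AAV6 has led in tumour spheroids too, but your line needs its own test.

Order AAV6 first, with small aliquots of AAV2 and AAV9 carrying the same cassette. Dissociate a few sibling spheroids to count cells, then try 100,000 vector genomes per cell on intact spheroids and on a monolayer, keeping untransduced controls. At 72 hours, measure the live positive fraction by flow and inspect the cores in sections. A capsid that fails on the monolayer too should be dropped. Consider smaller spheroids only if your best capsid labels the monolayer well and still misses the centre.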